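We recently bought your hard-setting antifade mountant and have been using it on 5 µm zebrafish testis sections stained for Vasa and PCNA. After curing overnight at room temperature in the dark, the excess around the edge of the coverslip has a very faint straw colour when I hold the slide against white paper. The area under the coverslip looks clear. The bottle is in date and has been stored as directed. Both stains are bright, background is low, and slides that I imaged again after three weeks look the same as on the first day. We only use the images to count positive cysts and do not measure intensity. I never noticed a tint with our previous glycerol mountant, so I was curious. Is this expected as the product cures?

Yes, a faint straw colour in the cured excess is most likely harmless, and nothing you describe suggests a problem with your slides. Some antifade compounds yellow slightly as they oxidise. The bead around the coverslip shows this first because it is exposed to air, concentrates as it dries and is much thicker than the film over the tissue. Your glycerol mountant stayed liquid and may have contained a different antifade.

Bright Vasa and PCNA, low background and unchanged images after three weeks show that the mountant is doing its job. Your cyst counts will not be affected, so keep using the same bottle and protocol.

For slides you want to keep:

- Let them cure flat in the dark for the full recommended time, then store them in a closed box at the temperature on the product sheet.
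- Seal the edges after curing if the instructions recommend it for long storage, as this limits air exposure and further shrinkage.
- Leave the hardened excess in place, since scraping can lift the coverslip. A slightly smaller drop next time will reduce the rim.

The colour would only need following up if the liquid in the bottle darkened noticeably, or if browning spread over the tissue along with weaker signal or higher background.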